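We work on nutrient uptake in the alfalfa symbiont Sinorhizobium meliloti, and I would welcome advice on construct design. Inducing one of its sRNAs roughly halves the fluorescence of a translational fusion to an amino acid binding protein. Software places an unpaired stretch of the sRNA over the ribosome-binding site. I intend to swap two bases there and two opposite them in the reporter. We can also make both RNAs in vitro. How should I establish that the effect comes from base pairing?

Before you order anything, find every place on the mRNA that could pair with the segment you will mutate. If it binds two sites and repression needs both, your sRNA swap will break two duplexes and your reporter will mend one. You would see no rescue despite direct pairing.

1. Search the complete leader and early coding sequence with the 10–15 sRNA nucleotides surrounding the swap, permitting wobble pairs. Mask the leading hit, predict again and inspect manually. Retain short, weak matches, even outside the ribosome-binding site.

2. Sketch each duplex and mark the bases facing your swap.

3. Pick replacements that restore every plausible duplex without disturbing the Shine-Dalgarno core, start codon or local structure.

4. For two sites, make reporters changed at the first, at the second and at both. The last carries four substitutions.

5. Measure these and the unmodified reporter with empty vector, wild-type sRNA and mutant sRNA. Fold repression equals fluorescence with empty vector divided by fluorescence with sRNA. Use each reporter's own control, since leader changes can move the baseline.

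6. Read the panel together. Both sites contribute if only the combined reporter responds well to mutant sRNA and escapes wild type. They are probably redundant if each single-site reporter responds to both sRNAs. Lingering wild-type repression therefore does not rule a site out. A clean switch at one site establishes pairing without more constructs.

7. Confirm a combined switch by gel shift, comparing both sRNAs on the doubly altered RNA.

If rescue fails and there is no other site, or joint compensation also fails, consider misfolding, a mistaken prediction or indirect control. Evidence for needing joint compensation is thin and its frequency is unknown, so let your panel decide. Even combined rescue only suggests that two sRNA molecules bind simultaneously. Proving that takes a stoichiometry measurement.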